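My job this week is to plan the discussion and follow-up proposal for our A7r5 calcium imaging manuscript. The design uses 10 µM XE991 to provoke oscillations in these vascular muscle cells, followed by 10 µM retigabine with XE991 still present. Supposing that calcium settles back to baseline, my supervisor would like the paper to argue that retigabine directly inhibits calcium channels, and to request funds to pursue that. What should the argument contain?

The customary argument is that an effect surviving a blocker must come from another target, but it assumes a complete block that our imaging cannot demonstrate. In A7r5 cells, XE991 sets off calcium oscillations and voltage spikes, and retigabine stops both at these doses. Lively oscillations do not tell me how much Kv7 current is left.

That matters because cloned Kv7.3/Kv7.5 retains around half its current in 10 µM XE991, and retigabine takes it past the starting value by acting on those same channels. Cloned Kv7.4 shows much deeper block and very little recovery. I cannot assume that our native channels follow either pattern, particularly as different groups get different results. Before drafting a mechanism, I need our own currents.

First, I will establish which subunits our cultures express. Quantitative PCR and immunostaining seem adequate, as long as I make no brightness comparisons across antibodies.

Second, and most important, I will arrange voltage-clamp recordings from a few cells at a voltage relevant to the imaging. We need Kv7 current in vehicle (Iv), in 10 µM XE991 after it has finished falling (Ix), and with 10 µM retigabine also present (Ir). I will report Ix/Iv as the fraction remaining and (Ir − Ix)/(Iv − Ix) as recovery, where one represents complete restoration.

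Third, I will set those currents beside calcium traces obtained with matching solutions, temperature and exposure times. Adding a membrane voltage trace would show the spikes stopping, but would not name the channel responsible.

If current recovers, I will write that the calcium reversal is consistent with enhancement of unblocked Kv7 channels and drop the claim of direct calcium channel inhibition. I will propose a search for other targets only if calcium settles while Kv7 current stays almost entirely blocked.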